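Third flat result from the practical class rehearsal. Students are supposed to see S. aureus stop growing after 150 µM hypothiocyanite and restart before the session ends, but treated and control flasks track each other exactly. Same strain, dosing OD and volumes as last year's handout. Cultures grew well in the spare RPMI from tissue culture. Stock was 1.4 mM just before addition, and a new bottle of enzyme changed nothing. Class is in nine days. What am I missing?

My best bet is the spare RPMI, so switch to LB. S. aureus can grow straight through 150 µM hypothiocyanite in RPMI, even without serum, whereas in LB at OD 0.5 you can expect a pause of roughly an hour. The reason is unclear and strains may differ, so grow yours in both tomorrow and dose from the same stock, each with a buffer control. A pause only in LB gives you your answer. Check which medium last year's class used, too.

Tissue culture bottles may also contain serum and mercaptoethanol or other thiols, which consume hypothiocyanite, so ask what was added, but don't count on an unopened bottle fixing it. To check for consumption, add 150 µM HOSCN to the spare RPMI, plain RPMI and phosphate buffer, then measure what remains with TNB immediately and after 5 and 20 minutes. Give each its own oxidant-free blank, since phenol red and thiols affect the reading. Even if the oxidant persists, cells may tolerate it better in RPMI.

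If neither culture pauses, check that the stock really is HOSCN. Leftover peroxide can contribute to the TNB reading, and S. aureus clears that much easily. Treat an aliquot with catalase and measure again. If the value drops, remake the stock with fresh thiocyanate, check the buffer pH and peroxide concentration, and add the peroxide in small portions, since excess would inactivate either bottle of lactoperoxidase.

Then fit the dose to the session. Try 0, 100, 150 and 250 µM in LB at the handout's OD, matching the added volumes with buffer. If the pause is too short, try a quarter of that OD, or 300 and 450 µM. Read every ten minutes so that you catch a short pause, and choose the condition giving a 30 to 60 minute arrest.

I'd run that titration alongside the medium check, leaving time for a full flask rehearsal by day six. As a fallback, have students expose washed cells in warm PBS with glucose for 15 to 20 minutes, then add broth and compare the lag with a mock-treated control. Once either version works, label and set aside enough of that exact medium for the class.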